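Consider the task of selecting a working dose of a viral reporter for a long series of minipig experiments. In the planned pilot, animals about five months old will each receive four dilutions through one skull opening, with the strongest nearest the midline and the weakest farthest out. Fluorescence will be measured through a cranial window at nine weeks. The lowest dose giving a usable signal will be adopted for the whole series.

A quick reading of this pilot could set the dose too high. In young minipigs reopened after 1–3.5 months, lateral injection sites lie under bone while medial sites remain visible. Because the weakest dilution is also the most lateral, a covered site would look like a dose too low to work. The effect is known from limited observation in Yucatan minipigs injected over the rostral gyrus, so its extent must be checked in the animals at hand.

Place all the dilutions toward the midline side of the opening, clear of the sagittal sinus and cortical vessels. No safe margin is established, so chart each site against those vessels.

At reopening, identify each site from the chart before measuring it. Where bone covers a site, extend the hole, resecure the window and then read the fluorescence. Where an exposed site is dark, look for an opaque membrane under the window, and if one is present, remove it and fit a new window.

A site that remains hidden is a missing measurement and must not be entered as zero. Choose the dose from sites in clear view.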